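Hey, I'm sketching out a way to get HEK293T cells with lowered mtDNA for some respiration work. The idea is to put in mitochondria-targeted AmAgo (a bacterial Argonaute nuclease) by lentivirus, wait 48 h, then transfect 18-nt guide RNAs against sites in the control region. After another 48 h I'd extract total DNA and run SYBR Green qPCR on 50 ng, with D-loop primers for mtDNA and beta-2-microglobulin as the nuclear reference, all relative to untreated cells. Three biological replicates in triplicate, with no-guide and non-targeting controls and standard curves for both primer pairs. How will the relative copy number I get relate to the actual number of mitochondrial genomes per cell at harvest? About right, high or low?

Your ratio depends on each genome supplying the same amount of template in treated and untreated cells. Because you amplify the region you target, a genome cut within the amplicon could score as missing while the rest remains. To matter, such molecules would have to form a sizeable pool at harvest. Linearized mtDNA is normally degraded within hours, so by 48 hours most breaks should have become real losses, while a nicked genome still supplies one intact template strand.

The other difference that might not cancel is 7S DNA, the D-loop's extra strand. Primers lying within it count it too, and your guides could reduce it in a way that neither control would reproduce. However, it adds only one strand to the existing two, and only on some genomes. If roughly 10 to 30% carry it, losing all of it would lower your ratio by about 5 to 13%. That could explain a small dip, but not a twofold depletion.

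I'd expect your value to be about right as a population average relative to untreated cells, with any bias modest and probably downward. If the drop is only around 20% or less, check the same DNA with a distant amplicon such as ND1 before calling it genome loss.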